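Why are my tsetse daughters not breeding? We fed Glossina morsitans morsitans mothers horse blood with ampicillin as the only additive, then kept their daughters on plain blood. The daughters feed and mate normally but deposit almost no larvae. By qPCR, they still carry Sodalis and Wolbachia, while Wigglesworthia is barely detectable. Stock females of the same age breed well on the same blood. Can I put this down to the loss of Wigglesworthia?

Blaming direct drug damage to the ovaries would send you after the wrong cause. That explanation belongs to females fed streptozotocin to remove Sodalis. At 2.5–20 µg/ml of blood, it atrophies the ovaries and ends deposition after the first cycle while Wigglesworthia density stays normal. This is why breeding females are given just 0.5 µg/ml continuously, which preserves fecundity and still yields Sodalis-free offspring.

Your flies never received streptozotocin, and their Wigglesworthia is nearly gone. The usual reading therefore holds. This symbiont supplies B vitamins needed for reproduction, and ampicillin in the mother's diet disrupts its passage to her larvae.

Finish the analysis in the ordinary way. Divide Wigglesworthia genome copies by host genome copies for each daughter, and compare the ratios with those of your age-matched stock. Report larvae per surviving female for each cycle alongside them, and check a few spermathecae to confirm insemination. You can then attribute the infertility to Wigglesworthia loss. If you need fertile flies again, start from untreated stock.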